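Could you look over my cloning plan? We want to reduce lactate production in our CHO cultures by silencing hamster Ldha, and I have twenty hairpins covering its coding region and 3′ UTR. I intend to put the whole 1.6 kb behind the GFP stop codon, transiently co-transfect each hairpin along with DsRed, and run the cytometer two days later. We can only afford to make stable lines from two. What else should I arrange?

The fluorescence left in this assay depends on the reporter as well as the hairpin. An insert of 1.6 kb can hide good knockdown, and sites far from GFP tend to fare worst, so your UTR hairpins could lose because of where they sit.

1. Replace the planned construct with three or four, each holding roughly 400–650 bp of native Ldha in sense orientation right behind GFP. This is the change that counts most.
2. Leave a few dozen bases around each site, and let neighbours overlap at one target.
3. Pair each hairpin with its own fragment. Run empty-vector and non-targeting controls for every fragment, since brightness can vary.
4. For each colour, multiply the percentage of positive cells by their geometric mean, then divide by the matching empty-vector value. Percent knockdown is 100 × (1 − relative green/relative red).
5. Look for more than about 75%, with relative red close to one.

Support for this comes from HEK293 cells and is narrow, so measure native Ldha mRNA in CHO before committing to your two lines.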